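To catalogue a sample's proteins, researchers first chop them up with the enzyme trypsin. For protein aggregated on beads, patience is a poor strategy. An overnight digest at room temperature finds fewer proteins than a quick, hot one using heat-stable trypsin, perhaps because cool aggregates keep the enzyme out.

People who measure slime in drinking-water pipes face a comparable problem. Their fluorescent stain can show bacterial clusters as hollow shells, probably because it barely reaches the centres, and biomass is underestimated. Both methods appear to report only the accessible part of a sample.

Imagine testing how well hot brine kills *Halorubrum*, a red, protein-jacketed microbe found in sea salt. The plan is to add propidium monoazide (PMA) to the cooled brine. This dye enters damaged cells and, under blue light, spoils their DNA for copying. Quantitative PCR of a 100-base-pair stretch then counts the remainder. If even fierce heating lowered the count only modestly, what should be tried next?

Here too, a chemical has to travel through something to do its work, and whatever it misses is misclassified. The dye takes the place of enzyme or stain, and the jacket that of the aggregate or cluster. Dead cells would be counted as living, and an effective treatment dismissed. The difference is that this obstacle must be opened delicately, leaving living membranes whole. Salt also weakens PMA, yet plain dilution can burst such cells.

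A solution exists for the related *Halobacterium salinarum*, whose jacket probably hampers the dye. It tolerates 2 M sodium chloride when given 15% sucrose, and ten minutes with 5 mM EDTA, a metal-binding chemical, then loosens the jacket without dimming the live signal. Copying about 580 base pairs completes the method, cutting dead-cell signal over a thousandfold, against roughly sixtyfold without EDTA or eightfold with a short stretch. This needs validating in *Halorubrum*, so try the whole combination on live and killed controls, looking for no loss in the first and a thousandfold drop in the second.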